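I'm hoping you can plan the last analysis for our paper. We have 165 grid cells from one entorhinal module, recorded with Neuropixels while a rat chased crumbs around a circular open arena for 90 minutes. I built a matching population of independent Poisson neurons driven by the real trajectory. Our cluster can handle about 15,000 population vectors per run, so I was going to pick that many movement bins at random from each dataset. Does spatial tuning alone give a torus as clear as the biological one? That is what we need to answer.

Select time points in two ways for every dataset: take the 15,000 movement vectors with the highest mean activity, and separately take 15,000 at random. Both belong in the main analysis. Random bins largely erase a recorded torus while improving a Poisson one, so your current plan would favor the model. Active bins favor the recording, even if you raise simulated rates. They probably capture shared oscillation peaks in the animal, but only surplus chance spikes in your neurons.

Next, add an oscillating control. Find the peaks in your spike spectra, usually around 4 and 8 Hz. Sum cosines at those frequencies, rectify the sum, scale it to average one, and multiply all simulated rates by it before generating spikes. Its response to the two selections should follow the recording's.

Give all six subsets the same treatment: six principal components, density-based reduction to 1,200 points, and persistent homology through H2.

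Score each barcode B with Γ = 1 − d(B/u(B), R/u(R)), once for H1 and once for H2. The function d is bottleneck distance, and u is the greatest difference in births or deaths between two bars in a barcode. Make R from that subset's own barcode by preserving its two longest H1 bars and longest H2 bar and cutting the remainder to their dimension's minimum length. For clarity scores, extend R's second H1 bar to equal its first.

Require both scores to be high against your own shuffles. The rough benchmark of 0.6 applies to an unextended reference. Also take the longest H1 bar's death minus the longest H2 bar's birth. With active bins, expect clearly positive values for the recording and control, and roughly zero for plain Poisson cells.

Finally, repeat over about 20 simulations and random draws, show all six conditions, and state any reversal. The evidence behind this advice is narrow, so let your repeats establish the effect's size. Never declare a torus missing from its unfavorable selection alone.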